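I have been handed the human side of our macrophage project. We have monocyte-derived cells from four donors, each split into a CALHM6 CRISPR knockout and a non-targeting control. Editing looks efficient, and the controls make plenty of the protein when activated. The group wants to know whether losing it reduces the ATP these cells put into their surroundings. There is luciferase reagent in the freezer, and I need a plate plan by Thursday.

What would let this channel contribute at all? CALHM6 sits mostly inside mammalian cells and moves to contact sites in activated macrophages. That probably explains why a quick calcium withdrawal, which opens CALHM1, produces no measurable ATP through CALHM6 despite good expression. I need to collect while activation is happening.

I will plate resting cells at equal densities and keep their usual calcium-containing medium. Poly(I:C) at 50 µg/ml, LPS at 100 ng/ml and ARL 67156 at 1 mM will go in together for three hours at 37°C. Without the inhibitor, surface enzymes would consume ATP as it trickled out, and any wash would throw away what had collected. Parallel wells will get only the inhibitor.

For each donor, I will take the stimulation-induced gain in control cells and subtract the gain in edited cells. I also need nanomolar standards and an LDH reading, since slight lysis could pass for release.

These conditions rest on limited mouse evidence, so I will check the time course and spiked ATP recovery in human cells before trusting a negative.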